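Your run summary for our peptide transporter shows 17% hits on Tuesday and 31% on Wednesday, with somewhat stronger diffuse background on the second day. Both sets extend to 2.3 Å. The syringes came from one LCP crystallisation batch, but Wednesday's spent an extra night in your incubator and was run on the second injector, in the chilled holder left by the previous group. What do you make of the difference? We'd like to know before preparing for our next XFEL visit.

My best bet is that Wednesday's stream was thicker. More LCP in the beam gives both more hits and more diffuse background without changing resolution. The second injector may have had a wider nozzle or different gas flow. Even with the same nozzle, colder, stiffer LCP can extrude wider and gather into lumps under the pulses instead of breaking off. Your rates imply about twice as many crystals per shot, though with several things changed together I can't assign the cause from the summary alone.

Compare the nozzle sizes, flow settings and stream widths in any saved camera images first, using beam-on frames to catch any lumps. Then compare the background on blank frames, normalised to pulse energy and transmission. The same profile scaled up points to thickness, while a difference that vanishes points to a stronger beam. If the background rose much less than twofold, thickness is probably only part of the explanation.

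The next possibility is that the chilled holder partly changed the lipid phase, a risk with monoolein below about 18 °C. Look for sharp rings or low-angle lipid spots, and compare indexed patterns per shot using identical processing settings. If only the hits rose, the gain is probably false and the holder should go back to 20 °C. A modest fall in the fraction of hits that index is expected, since more shots catch two crystals.

The extra night could also have produced more or larger crystals, or that syringe may simply have been richer. Either would raise the hit rate but explains the background less well. Crystal counts and sizes in any leftover sample or photographs would settle it.

For the next visit, pool and gently mix the syringes, specify the nozzle, and hold the injector at your growth temperature. If Wednesday's extra hits index, start with that day's nozzle and incubation time, and its temperature too if your lipid stays cubic there. If the records are inconclusive, run the pooled sample for ten minutes each through 50 and 75 µm nozzles, then test cooling separately, filming with the beam on. Choose on indexed patterns per microlitre if sample is scarce, or per minute if time is, since the wider nozzle uses 2.25 times as much at the same stream speed.

Both existing sets should be usable, and can be merged if their cells and intensities agree.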